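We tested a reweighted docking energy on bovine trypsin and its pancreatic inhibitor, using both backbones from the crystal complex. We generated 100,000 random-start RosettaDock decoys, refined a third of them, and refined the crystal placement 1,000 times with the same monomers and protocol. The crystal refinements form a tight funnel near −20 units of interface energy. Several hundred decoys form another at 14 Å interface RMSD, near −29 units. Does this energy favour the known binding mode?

It does not, and the reason follows from how the points arise.

Each decoy comes from a short search that ends in a basin near its start. Let E(found) be the lowest non-native energy encountered, and E(best) the lowest that exists. Because a search visits only some of the possible poses,

E(best) ≤ E(found).

Trouble arises when E(native) < E(found). An unvisited basin could then lie below the native, so an apparent pass requires a broader search, such as replica exchange before refinement.

Here, however, the decoys reach −29 while the native reaches −20. Therefore,

E(best) ≤ E(found) < E(native).

Further searching for competitors could only preserve or widen that gap. The rival is a populated funnel, both sets received identical refinement, and the backbones come from the bound structure, so missing backbone adjustment does not explain the native's disadvantage.

Read the plot in the usual way and record a failure for this complex. Then compare the individual energy terms between the two funnels to see what rewards the wrong interface.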